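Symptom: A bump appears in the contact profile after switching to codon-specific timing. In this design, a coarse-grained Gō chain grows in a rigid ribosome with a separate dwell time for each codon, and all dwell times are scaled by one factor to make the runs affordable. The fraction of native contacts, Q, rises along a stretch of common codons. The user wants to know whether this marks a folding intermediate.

The usual first response is to add trajectories, on the view that fast codons could only suppress folding, so a reproducible bump must be real. More sampling cannot remove a timing bias, however. Residues delivered faster than the chain diffuses outward can gain contacts, apparently by crowding, even in a protein that folds after release.

Remedy: Multiply every dwell time by ten, which preserves the codon pattern. Run 30 to 50 independent trajectories per schedule and compare mean Q, with uncertainties, at matching lengths. If the bump shrinks, slow the schedule again, and adopt the fastest one that agrees with its tenfold slower version. For a rough warning, check whether the shortest dwells fall far below the time a released chain takes to escape.

Confirmation: Support for crowding is slight and comes from uniform growth, so test it here. Look for more residues inside the tunnel at the same length, a bump that relaxes when elongation halts, and no excess once the ribosome is removed. Even these signs would not establish crowding in real ribosomes.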